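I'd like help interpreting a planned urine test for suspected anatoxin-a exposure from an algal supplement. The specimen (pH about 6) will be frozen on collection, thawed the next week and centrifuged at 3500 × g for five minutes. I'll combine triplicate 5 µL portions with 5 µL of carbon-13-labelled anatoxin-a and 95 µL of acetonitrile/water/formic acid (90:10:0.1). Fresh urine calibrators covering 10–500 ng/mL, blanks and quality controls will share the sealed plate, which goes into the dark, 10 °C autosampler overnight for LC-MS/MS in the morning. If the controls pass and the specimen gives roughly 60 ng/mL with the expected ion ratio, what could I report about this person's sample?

Let's follow the toxin and ask first whether we lose any. Anatoxin-a degrades mainly in light and alkali. We have mildly acidic urine, a week frozen and one thaw, so loss should be small. Fresh calibrators wouldn't reveal storage loss, but it would only make our result low, and even halving couldn't create a positive.

Next, we spin it and touch plastic. This small, water-soluble cation should stay in the supernatant. Acetonitrile may precipitate salts and protein, while formic acid keeps the toxin protonated and stable. The carbon-13 label doesn't exchange, and it tracks subsequent adsorption, evaporation and ion suppression. Overnight, our plate is sealed, cool and dark, and any loss affects both forms alike.

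Could we be seeing something else? Urinary phenylalanine shares the nominal precursor mass and some fragments. However, our urine blanks contain it too, and it would have to match both the labelled standard's retention time and the ion ratio, which is unlikely.

So, with passing controls and matching retention, we can report anatoxin-a detected at approximately 60 ng/mL, comfortably within the calibrated range. That supports recent exposure, although it doesn't establish dose or clinical severity, and identifying the supplement as the source requires testing the product.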